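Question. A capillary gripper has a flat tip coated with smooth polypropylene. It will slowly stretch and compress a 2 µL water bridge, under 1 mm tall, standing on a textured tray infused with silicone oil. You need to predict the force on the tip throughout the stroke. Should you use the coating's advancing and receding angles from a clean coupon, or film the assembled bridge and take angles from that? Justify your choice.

Model answer. Sagging under gravity is a minor concern, since the bridge is well below water's capillary length of 2.7 mm.

More important is that one liquid joins a lubricated surface to an unlubricated one. A lubricant that spreads over the liquid can cross to the other side, where there is no texture to hold it as a film. If it only partly wets that surface, it may collect at the contact line and anchor it.

Silicone oil spreads over water, so the tip is unlikely to stay as clean as the coupon. Coupon angles could then understate its angle range, and the predicted force would be wrong over much of the stroke.

Filming is the better choice. On methylated glass, oil arriving along a glycerol–water bridge roughly doubles the range, from 14° to about 30°, and removes the advancing and receding plateaus, probably by forming a pinning ridge. The infused end does nearly all the sliding, while the solid end changes its angle. For polypropylene this is a suspicion, so inflate and deflate a sessile drop on the coating before and after oil reaches it. A wider range would indicate pinning. Then record angle and radius separately at tip and tray, and calculate the force from the shape measured at each height.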